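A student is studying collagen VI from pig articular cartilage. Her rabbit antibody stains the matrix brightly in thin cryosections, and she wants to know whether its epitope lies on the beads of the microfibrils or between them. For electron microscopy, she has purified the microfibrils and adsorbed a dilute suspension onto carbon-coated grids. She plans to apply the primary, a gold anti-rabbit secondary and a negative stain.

**1. What would a hasty redesign of her experiment get wrong?**

It would treat every matrix protein as buried and add a third antibody layer. That could put another 10–15 nm between epitope and particle, blurring the very positions she wants to distinguish.

**2. When would that extra layer be justified?**

It is useful when the epitope sits within dense, cross-linked matrix, as in a sectioned basement membrane. Gold secondaries can label poorly there despite good fluorescence, probably because their bulk restricts entry. One then follows the rabbit primary with unconjugated goat anti-rabbit and finishes with gold anti-goat. Her grids, however, carry purified microfibrils lying in the open, with no surrounding matrix for the gold to cross.

**3. How should she label the grids?**

She should keep her original plan. She blocks with BSA, applies the primary, washes, applies gold anti-rabbit, and washes again before staining. After checking background on a grid without primary, she measures many particle positions relative to the nearest bead, allowing for the length of the two antibodies.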